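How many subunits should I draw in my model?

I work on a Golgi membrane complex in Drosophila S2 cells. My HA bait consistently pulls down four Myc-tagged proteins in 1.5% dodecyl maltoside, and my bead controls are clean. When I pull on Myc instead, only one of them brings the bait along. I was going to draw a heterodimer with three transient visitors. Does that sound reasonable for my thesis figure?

You could have five subunits there. Stable members often work in only one IP direction, so those three blanks tell you nothing about transience.

Let a native gel guide the drawing. Extract crude membranes mildly, find conditions giving a crisp bait band, and probe for HA and Myc. Put plain S2 cells on both blots, because anti-HA can light up something big that passes for a complex.

Draw a protein as a subunit if it repeatedly runs with the bait, since you already have specific recovery one way. If it doesn't show up, work downward from 1.5% detergent, going below 0.1% if the bait stays soluble. Detergent can peel off a member while leaving a perfectly tidy bait band. Only after that should you move the tag or label the protein "associated."

For anything ambiguous, knock down the bait and see whether the candidate's native band goes, checking total protein by SDS-PAGE too.

People's results with this differ, so try an established partner first if you have one. It won't work if your complex collapses on the gel.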